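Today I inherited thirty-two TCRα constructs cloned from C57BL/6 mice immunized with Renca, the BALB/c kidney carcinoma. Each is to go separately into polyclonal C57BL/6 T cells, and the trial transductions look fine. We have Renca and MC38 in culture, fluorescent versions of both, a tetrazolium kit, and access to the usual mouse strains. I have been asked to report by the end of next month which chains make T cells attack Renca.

My first thought is to keep whatever proliferates on Renca. But I am being asked about killing, which can happen without measurable division. That filter could cost me about half of the good chains. BALB/c splenocytes would offer the same H-2d molecules with professional antigen-presenting cells. Whether costimulation explains their advantage is unproven, but I want them in the screen. Renca stays too, since an occasional chain responds only to tumor.

For the spleen plates, I will give BALB/c and control C57BL/6 splenocytes 25 µg/mL mitomycin C for 45 minutes at 37°C, followed by three washes. Each round-bottom well gets 300,000 stimulators and 100,000 responders.

For the parallel tumor plates, Renca and syngeneic MC38 get 50 µg/mL for 60 minutes before washing. Each flat-bottom well gets 50,000 stimulators and 100,000 responders. I also need responders alone. Everything runs in triplicate in 200 µL for 72 hours before the tetrazolium reading, with an independent repeat.

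I will score the two assays separately by ANOVA with Tukey's correction. A chain's allogeneic response has to be significantly above its own backgrounds and above the allogeneic responses of untransduced and vector-only cells. The rule I must hold to is that one pass is enough. Insisting on agreement would throw away the very chains I added splenocytes to find.

Killing then decides, because a spleen response might concern an antigen Renca lacks. I will mix candidates 2:1 with untreated fluorescent targets, wait 24 hours, stain with propidium iodide, and calculate dead fluorescent cells over all fluorescent cells. I will report chains that significantly outkill control T cells on Renca and leave MC38 unharmed.

My "half" has little evidence behind it, so I will tabulate both screens against killing. Double negatives could still kill, especially if their antigen is tumor-specific, so I will test as many as I can before discarding any.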